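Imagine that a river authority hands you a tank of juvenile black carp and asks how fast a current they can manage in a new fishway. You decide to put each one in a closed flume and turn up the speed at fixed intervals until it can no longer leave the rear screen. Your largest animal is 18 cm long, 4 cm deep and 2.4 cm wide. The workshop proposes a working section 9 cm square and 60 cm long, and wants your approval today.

Before you sign, work out how much of the opening that animal occupies. Treat it as an ellipse, so its area A is π times depth times width over four, about 7.5 square centimetres. Divide by 81 and you have a blockage, b, of just over 9%.

Convention says anything under ten will do. But you should be prepared to lose nearly a quarter of the critical speed in that box. There are probably two reasons, and they are hard to separate. Water speeds up unevenly as it squeezes round the body. And a hemmed-in fish widens its stroke less, relying on rapid beats and bursts, even when its tail has room to spare.

Can you fix it afterwards? The standard multiplier is 1 + 0.4(L/T)b^1.5, where L is body length and T is maximum thickness. Expect it to give back only around a fifth of what you lost.

So build the space in. For a fishway, choose b near 0.02. The side is the square root of A over b, rounded up, and that makes 20 centimetres. If money or pumping rules this out, keep below 0.05, which makes 13. Next, give the fish at least four body lengths between screens to burst and regain position. You need 72 centimetres, and the proposed 60 could itself take off a tenth or so.

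If you build the compact version, test it against a section near 2%. Match the fish for size, calibrate each section, and keep the increments and fatigue rule the same. Two cramped sections can agree and both be wrong.

Finally, put a camera overhead. Be suspicious when amplitude stalls while frequency climbs, or when individuals become more variable. Surging and dropping back suggests too little width, and unusually persistent station holding suggests too little length.

Our knowledge here comes from young fish of one species. Five percent is a cautious guess, and nothing roomier than two has been examined, so recheck for your own animals.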